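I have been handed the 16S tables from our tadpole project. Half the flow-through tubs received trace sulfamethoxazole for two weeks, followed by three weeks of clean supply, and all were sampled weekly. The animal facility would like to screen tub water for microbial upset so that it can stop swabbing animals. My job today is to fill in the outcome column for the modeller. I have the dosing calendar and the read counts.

I can't fill this in from the calendar. In fish tanks, water may need two weeks to respond clearly to low doses, then resemble controls after one clean week while skin remains altered. That timing is tentative and may differ for tadpoles, so I'll measure it. For each week, using training tubs at equal read depth, I'll compare treated-to-control Bray–Curtis distances with control-to-control and baseline distances. Clear excess means disturbed, none means no detectable disturbance, and borderline weeks get dropped. I'll also warn the facility that ordinary-looking water cannot certify recovered animals.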